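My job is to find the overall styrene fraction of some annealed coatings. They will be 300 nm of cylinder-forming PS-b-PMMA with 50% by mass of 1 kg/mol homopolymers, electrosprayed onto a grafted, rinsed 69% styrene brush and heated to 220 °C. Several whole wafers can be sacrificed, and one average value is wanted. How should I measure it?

This pairs a surface tuned for neat copolymer with a film full of small chains. Such chains probably migrate to the wall and alter the arrangement preferred there. On this brush, heavily loaded blends form horizontal cylinders or mostly vertical lamellae, so an analysis that assumed the customary upright cylinders would go wrong.

Does my number depend on orientation? It is an average over the entire coating, and turning domains or moving chains toward the substrate leaves that unchanged. Once the film is dissolved, its former arrangement is irrelevant, and the grafted brush stays on the wafer.

Ordinary solution proton NMR will do. I'll wash the coatings off completely, pool and dry them, and redissolve them in deuterated dichloromethane. Then I'll compare the aromatic integral divided by five with the methoxy integral divided by three, and convert from moles to mass.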